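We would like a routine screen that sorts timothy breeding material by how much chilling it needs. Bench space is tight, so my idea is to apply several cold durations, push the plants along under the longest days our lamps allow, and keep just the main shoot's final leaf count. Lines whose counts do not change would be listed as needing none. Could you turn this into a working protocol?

Two changes matter most. Replace the leaf count with flowering scores, because an unchanged count is common even in timothy that depends on cold. Also limit the day to 16 h, because 20 h can let northern lines bypass their requirement.

1. Arrange 0, 2, 10, 12 and 15 weeks of short-day chilling at 4–6 °C for vegetative plants, with a shared end date.
2. Allow about 100 days at 15–20 °C, recording days to heading and how many plants remain headless.
3. Class each tiller as vegetative, elongating without a floral apex, or generative, dissecting when unsure. Express generative tillers as a percentage within main shoots and within side shoots.
4. List lines as cold-requiring when heading needs chilling, facultative when it merely benefits, and unresponsive when it is equally fast and complete regardless. Print the photoperiod alongside.
5. Read the chilling needed from where heading date and both percentages level off.

These settings are not widely validated. Before making the screen routine, see that familiar northern and southern lines separate properly in repeated runs.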